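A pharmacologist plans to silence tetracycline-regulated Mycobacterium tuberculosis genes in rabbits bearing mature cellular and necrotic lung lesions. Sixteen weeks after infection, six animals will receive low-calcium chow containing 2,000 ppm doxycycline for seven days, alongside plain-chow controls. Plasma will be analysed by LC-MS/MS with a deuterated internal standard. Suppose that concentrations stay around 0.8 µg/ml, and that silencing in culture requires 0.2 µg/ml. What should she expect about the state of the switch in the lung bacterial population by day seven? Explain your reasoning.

We start with plasma at four times the silencing concentration, held steady for a week. Absorption is already accounted for, so our question is whether the drug reaches the bacteria.

Cellular lesions have a blood supply, but necrotic cores must fill by diffusion. If we take a radius of 1–2 mm and a rough effective diffusivity of 10⁻⁷ to 10⁻⁶ cm²/s, radius squared over diffusivity gives hours to about five days. Continuous feeding gives a small, moderately lipophilic drug time to get in. Cores would have to remain below a quarter of the plasma level to miss the nominal threshold, which is plausible mainly in unusually large or calcified lesions.

What about binding? Much of plasma doxycycline is protein-bound, so our real margin is less than fourfold. However, standard culture medium also contains albumin and divalent cations, so 0.2 µg/ml is not a free concentration either, and doxycycline accumulates well in cells and lung tissue. Binding probably narrows the margin without erasing it.

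She should therefore expect the switch to be in its silencing state in most lung bacteria by day seven, in both cellular and necrotic lesions, with the least margin deep in large cores. Loss of existing target protein may lag in slowly dividing bacilli.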